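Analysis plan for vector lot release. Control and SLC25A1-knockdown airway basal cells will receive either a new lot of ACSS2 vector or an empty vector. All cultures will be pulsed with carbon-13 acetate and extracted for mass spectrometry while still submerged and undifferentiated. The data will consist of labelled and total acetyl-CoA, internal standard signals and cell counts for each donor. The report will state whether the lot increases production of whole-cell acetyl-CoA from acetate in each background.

Whole-cell acetyl-CoA would mislead if it were used to claim rescue of differentiation, since ACSS2 with acetate can raise it while worsening ciliation in export-deficient cells. This report concerns only conversion of acetate, which the assay measures directly, so the standard analysis applies. We will correct for natural isotope abundance, normalise to internal standard and cell count, and compare labelled acetyl-CoA between vectors within each donor. For each background, we will report the geometric mean ratio and its confidence interval. No citrate arm is required.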